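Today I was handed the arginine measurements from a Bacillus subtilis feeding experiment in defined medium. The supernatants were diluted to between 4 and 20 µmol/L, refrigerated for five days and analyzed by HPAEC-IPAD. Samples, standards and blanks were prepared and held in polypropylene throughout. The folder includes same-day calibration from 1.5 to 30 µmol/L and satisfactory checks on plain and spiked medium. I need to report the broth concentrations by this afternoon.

Arginine elutes so early in this separation that material from unwashed glass gets counted with it, increasingly so as samples wait. Five days in such vials would make me want stored water blanks before trusting these low values. But these solutions were only ever in polypropylene, so that source is absent, and I have no reason to subtract anything or rerun them.

I will fit the usual quadratic to the day's standards, read off each sample and multiply by its dilution factor. Everything lies within the calibrated range, so I can report today.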